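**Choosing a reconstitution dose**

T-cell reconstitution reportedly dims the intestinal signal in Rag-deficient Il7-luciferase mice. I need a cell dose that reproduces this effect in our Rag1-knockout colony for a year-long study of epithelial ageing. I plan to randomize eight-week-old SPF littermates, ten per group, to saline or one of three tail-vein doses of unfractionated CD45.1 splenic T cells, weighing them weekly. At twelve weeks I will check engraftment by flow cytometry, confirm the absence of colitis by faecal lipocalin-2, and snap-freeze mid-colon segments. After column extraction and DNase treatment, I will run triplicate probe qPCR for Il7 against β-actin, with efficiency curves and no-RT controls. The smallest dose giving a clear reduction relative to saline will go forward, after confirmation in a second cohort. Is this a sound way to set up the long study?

Transferring T cells into Rag1-deficient mice can cause colitis, which would distort any epithelial measurement. Unfractionated cells include regulatory T cells, however, and weights and lipocalin-2 provide suitable checks. Flow cytometry addresses failed engraftment, while DNase treatment, no-RT controls and efficiency curves cover the main amplification artefacts. Homeostatic expansion may flatten differences between doses, but that does not prevent choosing the smallest effective one.

The more consequential issue is whether the qPCR measures the effect being reproduced. Intestinal luminescence sums light from all reporter-expressing cells, so it depends on their number as well as their individual activity. Il7 relative to β-actin instead approximates expression per unit of cellular material. Substituting one for the other works when the amount of producing tissue stays constant.

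That cannot be assumed in a lymphopenic colon. Epithelial cells both produce IL-7 and can respond to it, and without T cells consuming the cytokine, the epithelium may become hyperplastic. Reconstitution could then dim the reporter largely by reducing epithelial cell numbers, with little change in transcription per cell, although results on this effect differ between laboratories. Because epithelium supplies much of the RNA in a colon segment, Il7 and β-actin would fall together, and their ratio could remain nearly flat despite a fully effective dose. Conversely, incoming lymphocytes contribute β-actin but essentially no Il7, so a modest decrease could reflect dilution. A second cohort would reproduce either distortion. The distinction matters especially for an ageing study, where altered epithelial mass and turnover would themselves influence the outcomes.

There is therefore a substantial risk of rejecting an effective dose or selecting an unnecessarily high one. The mismatch between measurements is clear, although its size in this colony is uncertain. The titration should proceed with two changes. Select the dose on total Il7 transcripts per anatomically defined colon segment, using an external RNA spike added at lysis to correct recovery. Also fix adjacent tissue for crypt length and epithelial cell counts, to distinguish fewer producing cells from lower expression.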